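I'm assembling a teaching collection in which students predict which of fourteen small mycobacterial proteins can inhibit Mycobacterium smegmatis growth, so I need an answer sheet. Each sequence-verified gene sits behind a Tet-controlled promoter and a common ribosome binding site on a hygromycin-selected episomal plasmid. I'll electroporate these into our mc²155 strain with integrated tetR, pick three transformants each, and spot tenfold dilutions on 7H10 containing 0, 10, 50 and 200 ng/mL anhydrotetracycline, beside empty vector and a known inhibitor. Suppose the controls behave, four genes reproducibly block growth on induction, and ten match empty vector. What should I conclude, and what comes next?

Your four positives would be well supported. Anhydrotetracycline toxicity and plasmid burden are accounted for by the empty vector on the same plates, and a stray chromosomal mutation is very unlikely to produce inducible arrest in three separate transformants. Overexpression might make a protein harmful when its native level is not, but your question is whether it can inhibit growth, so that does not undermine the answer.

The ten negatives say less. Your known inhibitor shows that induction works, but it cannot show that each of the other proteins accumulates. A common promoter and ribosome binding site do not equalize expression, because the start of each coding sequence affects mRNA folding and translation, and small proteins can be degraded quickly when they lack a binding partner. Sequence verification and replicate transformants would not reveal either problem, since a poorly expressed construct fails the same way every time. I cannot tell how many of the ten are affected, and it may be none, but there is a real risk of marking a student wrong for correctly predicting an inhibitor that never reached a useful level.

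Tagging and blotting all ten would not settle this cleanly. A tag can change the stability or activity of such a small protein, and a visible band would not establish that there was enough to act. Since the worry is too little protein, look for a limit on expression that you can remove without altering the proteins. Does adding inducer really equal having no repressor? Your controls cannot say, because a potent inhibitor could stop growth with the promoter only partly open. The answer comes from limited experimental evidence rather than from deduction: heavily induced cells can still make less protein than cells lacking TetR, and a gene that looks harmless on induction can prevent colonies from forming once TetR is absent.

Mark the four as inhibitors, and leave the rest unscored until you have transformed the same plasmids into a strain without tetR, alongside empty vector and your known inhibitor. Use equal amounts of DNA from preparations that transform the TetR strain normally. Add any gene whose yield reproducibly falls to around one percent of empty vector or lower, noting that it needs constitutive expression. Those that grow normally in both tests can be entered as negative at the levels reached.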